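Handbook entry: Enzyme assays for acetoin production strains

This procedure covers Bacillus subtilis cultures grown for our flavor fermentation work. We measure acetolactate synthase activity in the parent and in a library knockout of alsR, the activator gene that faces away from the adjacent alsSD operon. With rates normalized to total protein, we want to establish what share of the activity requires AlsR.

Establish exactly which DNA the knockout lacks before interpreting its rates. A deletion that clips the target can mimic complete dependence, however often you repeat the assay.

1. Align the construction primers' homology arms to the parent genome, because everything between them was replaced. Without primer records, sequence both cassette junctions.
2. Inspect both strands for coding sequences, promoters, ribosome binding sites and regulator binding sites, since library designs can overlook these features.
3. If alsSD or its control region is damaged, record a combined disruption and rebuild within alsR, confirming the junctions. Removing the marker recovers no lost DNA.
4. Where control boundaries are uncertain, start one deletion just after the start codon and another farther in. Disagreement suggests a local effect or residual AlsR function.
5. Include an alsS knockout for background and an unrelated knockout with the same cassette for marker effects.
6. Calculate (parent − clean ΔalsR) / (parent − ΔalsS), which gives the dependent share provided background is equal across strains.
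7. Add back alsR alone on a plasmid, because rescue requires a working target.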